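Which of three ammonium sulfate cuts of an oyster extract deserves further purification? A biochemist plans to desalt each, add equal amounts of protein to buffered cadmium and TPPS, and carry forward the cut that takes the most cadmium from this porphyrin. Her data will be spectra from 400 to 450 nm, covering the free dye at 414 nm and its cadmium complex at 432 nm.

If the dye has just two forms and a fraction f is free, Beer's law gives, at 414 nm,

A = (1 − f)A₀ + fA₁,

where A₀ and A₁ belong to fully complexed and fully free dye. Hence

f = (A − A₀)/(A₁ − A₀).

Ranking by f requires that samples affect the dye only by competing for cadmium. Yet proteins can shift the reagent's maximum, so the best cut could rank last. Evidence is meagre and the size unknown, so no correction factor exists.

She must therefore try to keep A₁ constant. SDS at 0.1% can suppress the shift better than lower amounts, so she starts there, with 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0.

Omitting cadmium sets f to 1 and tests that constancy. She scans with and without each cut's highest load, each with and without SDS. In SDS, peak position and height must match, the cadmium-containing blank must remain at 432 nm, and a known binder must register.

If so, she ranks by f and, because SDS may unfold binders, confirms without dye or detergent. Otherwise she ranks by ultrafiltration with ICP-MS.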